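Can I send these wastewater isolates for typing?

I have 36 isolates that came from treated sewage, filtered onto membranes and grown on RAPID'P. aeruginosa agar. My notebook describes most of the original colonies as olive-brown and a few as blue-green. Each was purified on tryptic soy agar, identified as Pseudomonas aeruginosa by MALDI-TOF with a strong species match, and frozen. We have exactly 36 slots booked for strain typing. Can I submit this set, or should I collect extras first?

Best answer: Submit the set you have.

You need extras when your starting material is presumptive colonies picked straight off an effluent membrane. At that stage, only about two thirds are likely to be P. aeruginosa. Streaking them directly onto the same selective agar is a cheap way to thin out the others, since about one pick in four will not grow again and hardly any of those failures are the target. That is why people allow around 1.5 picks for each isolate they want.

Your cultures have already been purified and individually identified by MALDI-TOF. That answers the question the selective restreak would have screened for, so your 36 count as 36. The olive-brown appearance is no reason for concern either, as most real P. aeruginosa from effluent have a brown tinge on this medium. An unidentified blue-green colony would be doubtful, but yours have species identifications.

Revive the stocks on non-selective agar, make your normal purity check, and prepare them as the typing laboratory requests.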